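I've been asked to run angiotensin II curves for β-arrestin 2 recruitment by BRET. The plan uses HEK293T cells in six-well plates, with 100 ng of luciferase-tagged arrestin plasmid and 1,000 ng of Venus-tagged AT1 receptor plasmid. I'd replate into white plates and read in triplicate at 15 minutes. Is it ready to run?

That's a lot of receptor, and oversupplying something can blur the very contrast being measured. In brain organoids, prolonged light-driven cAMP production alters cell fate even from the supposed control location, possibly by swamping the separation between compartments.

For surplus receptor to hide my response, it would have to capture much of the arrestin without any agonist. P2Y1 does this: its spontaneously active copies raise the baseline until ADP adds nothing, so its DNA must be titrated far down.

But mine is AT1, which responds normally under these conditions. The heavy advance recruitment is missing, and plentiful acceptor simply helps detection. I'll keep 1,000 ng against 100 ng, subtract the vehicle ratio from each ligand ratio, and fit the curves as planned.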